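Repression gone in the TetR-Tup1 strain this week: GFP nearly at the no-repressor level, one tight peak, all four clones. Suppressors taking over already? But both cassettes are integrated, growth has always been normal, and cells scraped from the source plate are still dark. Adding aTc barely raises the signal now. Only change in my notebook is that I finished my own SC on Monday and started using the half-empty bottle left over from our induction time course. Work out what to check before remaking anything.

The leftover SC probably contains aTc or doxycycline from the time course. That would release TetR in every cell, giving one bright peak and little response to more inducer. Suppressors wouldn't sweep four healthy clones at once, and the dark source plate says the strains are fine.

Set the bottle aside and check its label and the time course notes. Then split one dark colony between fresh SC, fresh SC with your usual aTc dose, and the suspect SC. Run the no-repressor strain in both media to control for effects on GFP itself. Grow overnight, dilute into the same media and read in log phase. If cells stay dark only in fresh SC without aTc, the bottle is responsible. Bright cells in a 1:10 mix of suspect and fresh SC would further point to an inducer rather than a different recipe.

If so, restart from the plate or freezer stock and repeat everything grown in that bottle since Monday. Washed bright cultures will take several generations to dilute out their GFP, so slow recovery is no cause for alarm.

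If cells turn bright in fresh SC too, check shared stocks and glassware for inducer, and confirm that the sugar suits the promoter driving TetR-Tup1. Only after that would I PCR and sequence the cassette. In future, add aTc only to labelled aliquots.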